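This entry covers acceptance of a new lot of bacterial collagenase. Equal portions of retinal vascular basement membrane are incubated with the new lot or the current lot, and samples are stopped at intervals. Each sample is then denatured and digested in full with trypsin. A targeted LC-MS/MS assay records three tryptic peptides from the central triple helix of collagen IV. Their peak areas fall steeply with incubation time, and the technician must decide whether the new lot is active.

Most people would first read the falling areas as evidence of collagen cleavage, and that is correct here.

1. Check what the assay measures. Expecting collagenase to make collagen IV faint is misleading when a whole digest is profiled across the full protein, probably because resistant NC1 domains still yield intense peptides. This assay records only helical peptides, so NC1 contributes nothing to its readout.
2. Verify retention times and the instrument's quality control sample, because a failed injection also lowers peak areas.
3. Calculate the percentage remaining for each peptide as 100 × area at that time / area at time zero. Cleavage within a peptide removes it from the monitored mass, so a decline is the expected sign of activity.
4. Compare the time courses for the two lots, using tolerances from your own replicates, because digestion and recovery vary between tubes.
5. Accept the new lot if its decline matches the current one. Record the result as loss of helical peptides, since that is the quantity measured.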